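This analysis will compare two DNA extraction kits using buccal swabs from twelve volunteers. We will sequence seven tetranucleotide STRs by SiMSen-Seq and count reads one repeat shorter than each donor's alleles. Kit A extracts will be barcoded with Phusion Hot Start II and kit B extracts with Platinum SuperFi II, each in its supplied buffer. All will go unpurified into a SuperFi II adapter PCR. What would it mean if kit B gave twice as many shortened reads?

Blaming kit B would credit extraction with a gap expected from barcoding alone. Although both polymerases proofread and have a DNA-binding domain, the SuperFi II system gives about twice the n−1 stutter of the Phusion system in this workflow. UMI consensus lowers both but, on average, preserves the ratio.

We will therefore barcode all extracts with the complete Phusion package, including its buffer, and hold the adapter mix fixed. Only those libraries will enter the kit comparison, scored for stutter before and after consensus and for the fraction of reads assigned to STRs.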